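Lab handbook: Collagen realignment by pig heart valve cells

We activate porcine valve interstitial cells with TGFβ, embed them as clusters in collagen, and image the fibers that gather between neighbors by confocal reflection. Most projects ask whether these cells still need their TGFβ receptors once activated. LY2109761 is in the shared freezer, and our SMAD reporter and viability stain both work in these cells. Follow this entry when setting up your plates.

Choose the inhibitor dose by measuring remodeling itself. In human dermal fibroblasts, LY2109761 suppresses remodeling near 2 µM but induces it at 20 µM through MEK–ERK signaling. SMAD is silent and cells are alive at both doses, so those checks cannot detect an overdose.

1. Compare activated cells with and without TGFβ in the gel. This defines the response available to inhibit. Activation markers can outlast strong remodeling and are no substitute.

2. Test 0.25, 0.74, 2.2, 6.7 and 20 µM, added 90 minutes before TGFβ. Match DMSO at 0.2% or less to control for solvent effects. If cells are scarce, use about 2 and 5 µM. Even 10 µM may be too high, since the turning point is uncertain.

3. Prepare wells with inhibitor but no TGFβ, always including the top dose. Remodeling above vehicle shows that the drug is a stimulus.

4. At 72 hours, average reflection through the stack in a fixed, cell-free region between equally spaced clusters. Calculate inhibition as (T − D)/(T − C), where T is TGFβ alone, D is TGFβ plus drug and C is vehicle. Look at every dose, because a monotonic fit conceals a U shape.

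5. Measure phospho-ERK over total ERK, SMAD activity and death. Adopt the lowest dose that suppresses SMAD and remodeling without raising ERK or killing cells, since extra drug can undo the inhibition.

6. If a high dose leaves remodeling intact, lower it first. Then check whether a nontoxic dose of the MEK inhibitor PD0325901 removes the high-dose activity. MEK blockade also stops TGFβ-driven remodeling, so only steps 2 and 3 identify the stimulus.

These doses rest on limited work in one culture system, and the suspected off-target action is unidentified. Establish the range in valve cells, and repeat whenever the compound or feeding schedule changes.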